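Numbers established in one group of animals tend to make a second group look deceptively familiar. Anxiety researchers, for instance, count on mice burying about half the marbles in a cage, and look for drugs that lower the count. Mothers housed with their pups bury almost none. The standard expectation describes only the animals that produced it, and yields an uninformative test in these.

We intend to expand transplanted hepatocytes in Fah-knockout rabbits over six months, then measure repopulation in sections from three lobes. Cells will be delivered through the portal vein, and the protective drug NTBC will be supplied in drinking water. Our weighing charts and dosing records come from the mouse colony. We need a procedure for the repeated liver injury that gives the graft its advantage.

Those charts invite us to restore NTBC at a mouse's weight threshold, which may no more describe rabbits than the usual marble count describes mothers. It already fails in Fah-knockout rats, whose weight tracks injury poorly and which survive only about ten days of withdrawal. They need scheduled rescue, with seven days at 0.2 mg/L and four at 5 mg/L, and about half die if the seven becomes nine. Late rescue in rabbits is only a suspicion, and the rat figures would be another borrowing, so calibrate first.

1. In small untransplanted groups, find a reduced dose that causes substantial injury while prolonging survival.
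2. Record weight alongside the liver enzymes ALT and AST. Sharp enzyme rises at steady weight would disqualify a weight trigger.
3. Find the longest injury phase tolerated repeatedly, judging by survival, enzymes and fibrosis.
4. Unless weight proves dependable, put recipients on that fixed cycle, reserving weight and clinical signs for early rescue and humane endpoints.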